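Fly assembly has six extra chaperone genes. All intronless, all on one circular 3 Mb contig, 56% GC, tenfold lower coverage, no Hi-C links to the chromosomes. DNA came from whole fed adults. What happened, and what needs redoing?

You've almost certainly assembled a bacterial chromosome from the flies' gut or food, and those six genes are its own chaperones. The size and GC fit Acetobacter, a common fly associate, whereas Wolbachia is much smaller and AT-rich. Circularity, low coverage and no Hi-C links together argue strongly against transfer into the fly genome.

You shouldn't need to resequence or reassemble, just clean up:

1. Identify the contig by extracting its 16S with barrnap and searching NCBI, or by running GTDB-Tk. BLAST the six proteins too, expecting bacterial hits such as DnaK, DnaJ or GroEL.

2. Screen the whole assembly with FCS-GX or BlobToolKit, since plasmids, other bacteria and yeast may have come along. Inspect any hits inside fly chromosomes for spanning long reads before cutting.

3. Move the contaminants to a separate file and drop their gene models. Retrain and rerun gene prediction only if they contributed to training.

4. Recalculate assembly statistics, BUSCO and gene totals, then repeat any orthology, family expansion and enrichment analyses. That contig carries roughly 3,000 genes, so other families may be inflated too.

5. Correct any versions already shared or deposited.

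Keep the circle, as it may be a complete genome worth depositing separately. For future extractions, heads or dechorionated embryos will carry far fewer gut microbes.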